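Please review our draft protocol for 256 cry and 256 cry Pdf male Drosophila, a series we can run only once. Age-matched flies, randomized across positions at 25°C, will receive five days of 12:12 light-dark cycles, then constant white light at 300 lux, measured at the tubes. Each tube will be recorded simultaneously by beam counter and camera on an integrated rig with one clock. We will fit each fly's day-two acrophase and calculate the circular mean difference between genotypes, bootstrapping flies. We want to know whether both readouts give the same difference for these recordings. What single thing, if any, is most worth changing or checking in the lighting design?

We are comparing two readouts of the same flies, so a lighting problem matters if it leaves us no phase to estimate or corrupts one of the instruments.

Let's start with the rhythm. Constant light at 300 lux would make wild-type flies arrhythmic, largely through CRY-dependent degradation of TIM. Both our genotypes are cry mutants, so that route is disabled. Losing PDF can weaken rhythms, but we fit day two, which leaves little time for damping after five days of entrainment. With 256 flies per genotype, we can also tolerate considerable scatter in individual phases.

Light still reaches the clock through the eyes, and it can drive activity directly. Our genotypes may therefore entrain at different phases, run at different periods or respond differently to the first missing night, and day-two acrophase will mix these effects. That would matter if we wanted to attribute the difference to a particular clock mechanism. Here, both instruments watch whatever behavior results, at the same time and on the same clock. Uneven illumination is similarly shared between readouts, and randomizing positions keeps it from tracking genotype.

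Could the light affect the instruments themselves? A camera's infrared illuminator can interfere with beam detectors, which would be a concern if we were improvising a pairing of separate devices. We have an integrated rig for simultaneous recording, however, and 300 lux is an ordinary level for activity monitoring. Illumination is also constant throughout the fitted day, so there are no lighting transitions to disturb camera exposure or mimic an activity peak.

Finally, the beam counts crossings at one point, while the camera sees movement along the tube. If one genotype spends more time moving near the food, the estimates could diverge, but that is just the kind of disagreement we want to detect.

None of these lighting risks is likely to compromise our comparison, so we should run the design as drafted.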